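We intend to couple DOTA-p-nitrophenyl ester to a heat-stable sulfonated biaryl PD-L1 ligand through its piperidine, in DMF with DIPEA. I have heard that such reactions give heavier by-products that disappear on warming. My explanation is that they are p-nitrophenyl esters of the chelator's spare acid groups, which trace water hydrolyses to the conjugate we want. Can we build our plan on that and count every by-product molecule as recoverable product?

The crude mixture can contain conjugate with one to three extra p-nitrophenyl groups on its chelator, and heating clears those species. Attaching DOTA adds 386.18 to the amine, and each extra group adds 121.02, so M = amine + 386.18 + 121.02n.

Every member of this series already contains the ligand joined to DOTA. Purifying at once keeps only n = 0, whereas removing the extra groups would bring the others down to that same compound.

The next step is assumed. The groups are presumably esters, and heat may simply accelerate their hydrolysis by base and trace water. Reversion to product is likely, but some adduct may go elsewhere, and how the adducts form is unknown. Their share is also uncertain, and heating has not been shown to give more than immediate purification.

You can therefore plan on clearing them, but not on complete recovery. Budget for a final yield of about one-third to three-quarters. Once the amine is consumed and LC-MS shows adducts, stir at 70 °C for 3 hours before concentrating or acidifying, check that n = 0 has grown, and purify by HPLC.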